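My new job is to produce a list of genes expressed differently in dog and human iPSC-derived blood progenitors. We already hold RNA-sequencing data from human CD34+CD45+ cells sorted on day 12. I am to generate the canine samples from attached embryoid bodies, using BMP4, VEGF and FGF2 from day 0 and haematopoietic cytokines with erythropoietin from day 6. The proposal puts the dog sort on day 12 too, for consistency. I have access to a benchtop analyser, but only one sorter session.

The gene list depends on my catching the right cells. In this canine system, CD34+CD45+ cells are most evident on days 6–7 and can be gone by day 9. Day 12 would offer many floating cells, increasingly erythroid, but perhaps nothing in my gate. If I loosened the gate, I could end up reporting differences in maturity as differences between species.

So I will work as follows.

1. I will count plating as day 0, with aggregation on day −1, and provisionally harvest on day 7. Progenitors are already emerging at the cytokine switch, so I need not wait for that medium to act.
2. I will stain pilot wells daily on days 5–9, testing floating and adherent cells separately. Yield is viable cells per well multiplied by the double-positive fraction. This check matters because the timing comes from one protocol and apparently one line.
3. I will stagger replicate platings to reach days 6, 7 and 8 at my session, adjusting if the pilot disagrees. The best harvest should fall about a day after round cells first appear. If I need more RNA, I will add wells.
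4. I will retain floating cells at the day 6 change and, unless the pilot argues against it, pool them at harvest with the gently dissociated adherent layer. Both steps are untested precautions.
5. I will sort live, single, double-positive cells. CD34 alone would admit endothelial-like cells, and CD45 alone would admit more differentiated blood cells.
6. I will put some into methylcellulose and score them after 14 days. Mostly small erythroid colonies, with some macrophage and mixed ones, would fit primitive-like progenitors. The markers cannot establish definitive stem cell identity.

Before comparing expression, I will check that the human samples match in stage and colony potential. My report must also say that protocol and batch differences could contribute to any apparent species effect.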